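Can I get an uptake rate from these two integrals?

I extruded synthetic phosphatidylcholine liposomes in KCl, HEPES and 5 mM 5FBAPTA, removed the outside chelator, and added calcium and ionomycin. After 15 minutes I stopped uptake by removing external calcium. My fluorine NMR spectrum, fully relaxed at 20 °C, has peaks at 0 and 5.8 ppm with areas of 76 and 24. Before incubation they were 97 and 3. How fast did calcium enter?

Best answer: Yes, those integrals are enough.

People who use this indicator in red cells have reason to hesitate over a 20 °C spectrum. In those cells, roughly a third of the chelated calcium appears to sit in a complex with protein, probably hemoglobin, whose signal flattens into the baseline in the cold. They need to wash, lyse, record at 37 °C and count a broad peak near 7.3 ppm as bound. Your liposomes enclose only salt, buffer and chelator, so there is no protein to form that complex.

Use the ordinary fraction, f = B/(F + B), where F is the area at 0 ppm and B is the area at 5.8 ppm. Yours rose from 0.03 to 0.24. Multiplying the difference by the trapped chelator concentration, taken as 5 mM, gives 1.05 mM. Over 15 minutes, that is an average net uptake of 0.07 mmol per liter of internal volume per minute.

Compare this with liposomes given no ionomycin to allow for passive leakage. You can keep the probe at 20 °C.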